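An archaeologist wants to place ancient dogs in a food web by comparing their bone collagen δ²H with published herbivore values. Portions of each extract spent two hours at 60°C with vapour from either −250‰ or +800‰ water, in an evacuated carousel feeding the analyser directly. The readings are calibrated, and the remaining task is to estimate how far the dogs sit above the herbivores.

The carousel feeds the analyser directly, so the equilibration was online. That implies about 6% exchangeable hydrogen, roughly 5–10%, and pairs about 60–65‰ apart. The usual 17–25% belongs mostly to offline methods, possibly swollen by re-adsorbed moisture.

To derive the consequence, let N be the non-exchangeable value, E the exchangeable value and f its fraction. A reading is T = (1 − f)N + fE. Correcting with a borrowed fraction g gives (T − gE)/(1 − g), which exceeds N by

(g − f)(N − E)/(1 − g).

With N = 0‰, E = −250‰ and f = 0.06, borrowing 0.20 adds about 44‰. Halving it still adds 11‰. Either makes the dogs look more carnivorous.

Instead, subtract paired readings to eliminate N, giving f = (Theavy − Tlight)/(1050α) for a stated fractionation factor α. Set E = α(δwater + 1000) − 1000 and solve N = (T − fE)/(1 − f).

Laboratories' results are mixed, so check f for every dog. Before subtracting the herbivore values, establish how they were equilibrated and whether their fractions were measured.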